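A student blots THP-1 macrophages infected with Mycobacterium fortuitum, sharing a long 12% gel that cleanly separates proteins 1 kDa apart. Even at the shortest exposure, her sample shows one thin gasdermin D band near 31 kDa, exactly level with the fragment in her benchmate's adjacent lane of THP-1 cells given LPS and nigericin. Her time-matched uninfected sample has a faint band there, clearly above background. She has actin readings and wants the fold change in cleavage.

Question 1. Does anything prevent her from measuring the band as it stands?

No. Trouble arises when mycobacteria-infected THP-1 cells yield a second fragment close to the pore-forming one, so that the two are summed or the wrong one is chosen. Her gel would have separated such a pair, yet it shows a single band, aligned with the canonical fragment produced by LPS and nigericin. Routine densitometry is appropriate, and she needs no further gel to identify it.

Question 2. How should she calculate the result?

She subtracts background from each unsaturated band and divides the gasdermin D fragment reading by that lane's actin. She then divides the infected ratio by the uninfected ratio. Because the uninfected band is measurably above background, it is a usable denominator.

Question 3. What does the number allow her to conclude?

It tells her how much infection increased cleaved gasdermin D in these lysates. To learn whether the protein kills the cells, she would separately measure dye uptake or LDH release after knocking it out or inhibiting it.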